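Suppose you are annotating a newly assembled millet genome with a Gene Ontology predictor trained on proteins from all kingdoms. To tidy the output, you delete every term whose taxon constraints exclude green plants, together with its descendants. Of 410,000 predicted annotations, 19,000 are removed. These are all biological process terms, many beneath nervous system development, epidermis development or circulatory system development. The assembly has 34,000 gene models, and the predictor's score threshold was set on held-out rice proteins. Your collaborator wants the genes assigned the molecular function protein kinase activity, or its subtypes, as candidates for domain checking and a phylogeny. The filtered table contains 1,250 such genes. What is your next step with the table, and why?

The filter removed 19,000 of 410,000 annotations, a little under five percent, and every one was a biological process term. The collaborator wants a molecular function, so what matters is whether any of that pruning could have reached the kinase list.

Deleting descendants can travel a long way through the ontology, and links between function and process do exist. However, no molecular function annotation was lost here, so the number of kinase assignments removed is zero. A kinase that had been labelled with nervous system development lost that label and kept its activity. The same 1,250 genes would come out of the unfiltered table.

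The animal terms might instead suggest that the predictor is unreliable for millet. Yet a model trained across kingdoms would be expected to carry animal processes over to plant proteins that share a conserved domain. The kinase fold is among the most recognisable of those domains, so a wrong process label says little against the catalytic assignment. Discarding genes that once carried such labels would probably throw away real kinases.

The threshold was set on rice, another grass, which is about as suitable a calibration as I could ask for. The yield is also sensible, since 1,250 of 34,000 is about 3.7 percent, and flowering plants typically devote three or four percent of their genes to protein kinases. A plausible total cannot prove that each member is right, but it argues against gross overcalling or a large missing fraction.

Some candidates will be pseudokinases or fragmented gene models. Even if a tenth were doubtful, that would mean about 125 sequences, which the planned domain check should largely catch before they enter the phylogeny. Retraining or refiltering would cost much more and address nothing that affects this request.

I will export the 1,250 genes with their protein sequences, kinase terms and scores, and send them to the collaborator as predicted candidates. I am very confident that the filter left this list untouched, and fairly confident that most will pass domain checking.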